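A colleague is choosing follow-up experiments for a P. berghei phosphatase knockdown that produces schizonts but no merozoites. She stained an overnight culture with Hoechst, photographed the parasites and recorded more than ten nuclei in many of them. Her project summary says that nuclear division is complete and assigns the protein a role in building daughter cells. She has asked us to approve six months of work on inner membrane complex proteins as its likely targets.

The choice of targets depends on nuclear division being complete, which these photographs cannot establish. Plasmodium chromosomes move apart within an unbroken envelope, and the final nuclear division happens with segmentation. Her arrested cells could therefore contain undivided nuclei that each show more than one spot. A sizeable fraction of a culture can look finished by Hoechst when almost none does by Giemsa.

Before committing, she should do the following.

1. Make Giemsa thin smears of knockdown and control every two hours, continuing after the control matures to catch a delay. Count nuclear bodies, and note merozoite formation separately.
2. At a shared late time point, stain an aliquot of each culture with Hoechst 33342 for ten minutes at 37°C. Record the spots as "Hoechst foci".
3. Compare the schizonts' Hoechst histograms and mean intensity by flow cytometry to assess replication.
4. Sort both counts into 2–5, 6–10 and more than 10. The top class generally requires the last division, since this species typically makes 12–13 merozoites. Begin with 100 schizonts per stain and condition in each of three independent experiments.
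5. Confirm that the stains roughly agree in segmented controls, and correct the scoring if they do not. Then compare knockdown with control within each stain.

Normal values throughout would support her segmentation project. Low counts with both stains would suggest incomplete replication if DNA content is low, or impaired segregation if it is normal. Normal DNA and many foci with few Giemsa nuclei would suggest a failed final division, and her target list would then be too narrow. If only that division fails, she should expect up to about two foci per nucleus.

This interpretation has had little validation, and Giemsa may merge crowded nuclei. She should report both counts and image the envelope before stating that division failed or finished.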